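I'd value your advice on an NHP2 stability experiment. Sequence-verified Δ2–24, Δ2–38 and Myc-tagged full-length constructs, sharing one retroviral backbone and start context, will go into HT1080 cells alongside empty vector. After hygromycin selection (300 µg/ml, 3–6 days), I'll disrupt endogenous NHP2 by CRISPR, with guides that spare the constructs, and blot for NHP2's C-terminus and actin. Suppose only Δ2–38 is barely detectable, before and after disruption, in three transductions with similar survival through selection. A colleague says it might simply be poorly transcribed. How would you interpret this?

The obvious reading is that NHP2 tolerates losing residues 2–24, but becomes unstable when the deletion extends through residue 38. The antibody recognises the C-terminus, which all three proteins retain, so the faint band should reflect a real shortage of protein. It also stays faint after endogenous NHP2 is disrupted, which argues against the truncation merely losing a competition for binding partners.

For your colleague to be right, Δ2–38 would have to produce many times less mRNA than Δ2–24, and there is little to cause that. The two share a backbone, promoter and start context, both are sequence-verified, and they differ by just 42 coding nucleotides. Transcription is driven by the vector, and an in-frame deletion introduces no premature stop codon. The new junction would have to create something unusual, such as a strong cryptic splice site, to remove nearly all the message.

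Poor delivery or silent integration sites are also unlikely explanations. Each selected pool averages over many integrations, and the result repeats in three transductions. Similar survival in hygromycin indicates that the Δ2–38 vector is delivered and expresses its marker about as well as the others. That is especially strong evidence if the marker shares a transcript with NHP2, and less direct if it has its own promoter, though even then nothing singles out this insert for silencing.

By contrast, there is a ready explanation at the protein level. The extreme N-terminus is likely to be flexible, whereas the longer deletion approaches the folded core, where losing residues can impair folding or assembly and lead to degradation. RT-qPCR would document the mRNA level, but the interpretation need not wait for it.

The obvious reading holds: residues 2–24 are dispensable for NHP2 accumulation, and additionally removing residues 25–38 largely abolishes it, most likely by destabilising the protein.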